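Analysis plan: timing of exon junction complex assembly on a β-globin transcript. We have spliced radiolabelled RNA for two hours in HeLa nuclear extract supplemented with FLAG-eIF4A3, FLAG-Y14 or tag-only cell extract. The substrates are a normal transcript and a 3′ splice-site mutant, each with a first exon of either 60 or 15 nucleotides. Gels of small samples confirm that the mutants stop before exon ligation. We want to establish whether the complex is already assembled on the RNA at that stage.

The natural first choice is an eIF4A3 pulldown in gentle buffer. However, that also recovers stalled RNA with no deposited complex, probably through spliceosomal proteins. Our primary measure will therefore be recovery in 1% Empigen BB, which removes this association. No crosslinking is needed, even for Y14, because MAGOH–Y14 locks eIF4A3 around RNA in an assembly that withstands the detergent.

Each reaction will be halved. One half will be immunoprecipitated in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. The other will also receive 1% Empigen during binding and every wash. After proteinase K digestion, extracted RNA will be run beside 12% of the input.

For each band, recovery = 0.12 × (pulldown − tag-only background) / input signal.

We will conclude that deposition precedes ligation if both baits retain stalled 60-nucleotide-exon RNA in Empigen while its 15-nucleotide counterpart, which lacks a deposition site, stays near background. Evidence for resistance is qualitative, so we will report yields in both buffers.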